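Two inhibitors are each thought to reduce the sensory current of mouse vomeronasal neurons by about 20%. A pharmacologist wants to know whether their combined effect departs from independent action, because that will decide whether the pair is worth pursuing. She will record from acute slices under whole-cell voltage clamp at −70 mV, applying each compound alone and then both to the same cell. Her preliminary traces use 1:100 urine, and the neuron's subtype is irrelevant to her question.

Independence predicts a remaining fraction of 0.8 × 0.8 = 0.64, so the test depends on precise fractions. Each measured peak is a true current I plus noise σ. Averaging n pulses per condition, noise gives a small block, 1 − I(drug)/I(control), an error near (σ/I) × √(2/n). Urine evokes a few picoamperes, so σ/I is large. Screening apical neurons for the rare responders to 10 nM 17β-estradiol 3,17-disulfate (E1050) should raise I to around 500 pA, shrinking this term over a hundredfold. Evidence for that amplitude is limited, so verify it, and measure the trial-to-trial variation that remains.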